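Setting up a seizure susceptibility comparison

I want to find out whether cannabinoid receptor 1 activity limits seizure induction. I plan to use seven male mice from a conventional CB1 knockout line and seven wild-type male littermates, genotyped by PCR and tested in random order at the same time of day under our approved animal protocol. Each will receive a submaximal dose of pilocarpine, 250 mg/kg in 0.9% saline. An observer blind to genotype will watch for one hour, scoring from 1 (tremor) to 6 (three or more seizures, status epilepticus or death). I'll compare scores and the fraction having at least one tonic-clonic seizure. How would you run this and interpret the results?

Active neurons release endocannabinoids that act on presynaptic CB1 receptors, restraining glutamate release as excitation builds. Removing that brake should make pilocarpine more effective, and a submaximal dose leaves room to see the increase.

These mice have lacked CB1 throughout development, so could altered wiring or compensation mislead you? Compensation for the missing brake would tend to shrink the difference, making a negative result less informative. To make a positive result misleading, developmental changes would have to cause the sensitivity while receptor activity during the challenge did little. That is unlikely, since CB1 suppresses transmitter release within seconds and acute CB1 blockade is itself generally proconvulsant. Development could influence the size of the effect, but the knockout is a reasonable test of your question.

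Run it as planned, with age-matched littermates, freshly prepared pilocarpine dosed by weight, and the same injection route throughout. If your protocol includes methylscopolamine to limit peripheral effects, give it identically to both groups. Define every score and the humane endpoints beforehand, record video, and note each mouse's maximum score and latency to its first tonic-clonic seizure. Animals that die or need rescue for status epilepticus stay in the analysis with a score of 6.

Make severity the primary outcome, plot every animal, and use an exact Mann–Whitney test. Compare tonic-clonic incidence with Fisher's exact test. Seven per group detects only large differences: six of seven versus one of seven gives a two-sided p of about 0.03, whereas five versus two gives about 0.29. Similar groups would therefore leave a modest effect open.

Expect higher scores and more tonic-clonic seizures in the knockouts. That result would show that CB1 loss increases pilocarpine susceptibility and would support the conclusion that CB1 activity normally limits seizure induction.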